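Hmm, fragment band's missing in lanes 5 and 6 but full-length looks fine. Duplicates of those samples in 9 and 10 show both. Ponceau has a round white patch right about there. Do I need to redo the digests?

No, you don't need to redo the digests. A round white patch on the Ponceau is the classic mark of an air bubble between gel and membrane. It blocked transfer where the fragment ran in lanes 5 and 6, while the full-length protein transferred normally above it. Lanes 9 and 10 show that those samples were cut.

Line up the Ponceau image with the blot using the ladder, and if the patch covers the missing bands, that settles it. Use 9 and 10 for your result and leave 5 and 6 out of any quantification, since they would falsely read as uncut. Check that the edge of the patch doesn't clip lanes 4 or 7, and save the image as your reason for the exclusion. Reprobing or exposing longer won't recover the bands, because the protein never reached the membrane.

If you need a clean figure or both replicates, just run the leftover samples on a new gel. A few habits make another bubble unlikely:

- Wet the membrane evenly, starting with methanol if it's PVDF, since a dry spot leaves a similar blank.
- Soak the filter papers and assemble the stack with plenty of buffer, lowering the membrane from one edge.
- Roll gently after adding the membrane and again after the top paper, then avoid shifting the stack.

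Look at the Ponceau before blocking, so you can catch a bad transfer before spending antibody on it. Should a patch turn up in the same place again, replace the sponges and inspect the cassette or electrode plate at that spot.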